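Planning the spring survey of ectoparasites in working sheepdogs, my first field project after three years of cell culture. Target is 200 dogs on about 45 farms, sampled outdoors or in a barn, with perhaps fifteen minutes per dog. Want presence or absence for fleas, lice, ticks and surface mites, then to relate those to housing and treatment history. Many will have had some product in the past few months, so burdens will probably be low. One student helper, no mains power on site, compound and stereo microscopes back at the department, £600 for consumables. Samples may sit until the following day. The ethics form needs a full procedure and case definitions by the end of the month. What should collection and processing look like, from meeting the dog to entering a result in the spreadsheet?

I'd use a fixed search and combing on the farm, leaving microscopy for the department. Pilot it on five dogs first.

Obtain consent, housing details and treatment products and dates beforehand. With the owner holding the dog, spend two minutes labelling and checking it, then four searching the head, ears, neck, armpits, groin and feet. Hook ticks into 70% ethanol. Flea-comb the neck, back, rump and belly for five minutes over a deep tray, then take clear tape strips from three fixed sites onto slides. Seal all combings dry in a bag, using a clean comb and tray per dog. Stop if the dog is distressed, and refer lesions to its vet.

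Keep samples cool, then freeze the bags overnight to immobilise fleas. Blind to treatment history, search all debris under the stereo microscope, confirm mites in oil at 100x, and scan the tapes. Microscopy alone can miss traces of flea dirt, so remove hair and bloody crusts and halve every sample, even clean-looking ones. Scatter half on white blotting paper, add three drops of water and look for red halos after ten minutes' drying. Scan the rest in oil at 40x.

Define positives as an identified flea, tick, louse or attached nit, or parasitic mite or its egg. Record flea dirt alone separately, accepting either test and noting which, since blood from scratches also stains paper. Enter one row per dog with its farm ID, coding each parasite as detected, not detected or not examined.

Your budget should cover this comfortably. Allow for farm clustering in the analysis, and keep predictors few, as positives may be scarce.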